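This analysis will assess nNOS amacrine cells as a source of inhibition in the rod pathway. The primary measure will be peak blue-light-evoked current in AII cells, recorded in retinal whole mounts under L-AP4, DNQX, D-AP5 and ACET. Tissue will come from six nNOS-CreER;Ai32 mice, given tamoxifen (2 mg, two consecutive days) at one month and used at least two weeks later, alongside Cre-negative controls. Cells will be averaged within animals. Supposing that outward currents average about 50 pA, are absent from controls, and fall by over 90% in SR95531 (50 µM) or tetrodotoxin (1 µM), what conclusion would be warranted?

An outward current in an AII cell reports inhibition from any channelrhodopsin-expressing neuron that can reach it, so what matters is which cells the light drives. Blue light also excites photoreceptors and melanopsin ganglion cells, but your blockers suppress their glutamatergic routes, and any surviving response should appear in the Cre-negative controls. Sensitivity to both SR95531 and tetrodotoxin also rules out a direct photocurrent or light artefact as the main signal.

Dopaminergic amacrine cells deserve a thought, since they spike, release GABA and contact AII somata. Expression in them would pass both drug tests and be absent from controls. However, they are a separate population from the nNOS cells, and induction at one month avoids capturing transient embryonic or neonatal expression. To supply most of 50 pA across animals, these sparse cells would need substantial recombination, which nothing here suggests. Tyrosine hydroxylase staining against YFP would document that cheaply.

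Current could also arrive through gap junctions from neighbouring AII or ON cone bipolar cells. That may contribute, but attenuation across the junctions makes it a less likely main source than synapses on the recorded cell. With glutamate receptors blocked, an excitatory relay is also unlikely.

You could therefore conclude that nNOS-CreER-labelled amacrine cells provide spike-dependent, GABA-A-mediated inhibition to AII cells, most likely directly, and so are a source of inhibition in the rod pathway. Which nNOS subtype is responsible, and how much it contributes during natural rod signalling, would remain open.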